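Buried in the chromosome of Bacillus subtilis WB800, a protein production strain, is an old cloning vector that its usual description omits. Researchers who introduce a related plasmid and test for its backbone DNA can get a positive result from cells that took up nothing at all.

E. coli K-12 has leftovers too. It no longer makes its O-antigen sugar coating, which recommends it for attaching foreign sugars to vaccine proteins. Yet the surviving coating genes can sharply reduce that attachment, perhaps by competing for ingredients. Both hosts are treated as blank pages, and both have something written on them already.

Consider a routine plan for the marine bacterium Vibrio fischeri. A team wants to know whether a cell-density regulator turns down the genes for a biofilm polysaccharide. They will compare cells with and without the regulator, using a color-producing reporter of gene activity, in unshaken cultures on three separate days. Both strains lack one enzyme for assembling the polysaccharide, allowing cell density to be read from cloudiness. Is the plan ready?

Once again, an altered host is assumed to contribute nothing, and whatever it does contribute will be read as a finding. These cells have an interrupted sugar pathway, as K-12 does, and could deliver a misleading positive, as WB800 does. Simply testing the host alone won't expose it, though, because the effect emerges when two mutations meet.

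Removing such an enzyme can make regulator loss roughly double the reporter signal, even though matrix-producing cells hardly respond. The evidence is limited to one regulator and promoter, and stress from stalled synthesis is only a possible explanation. The plan therefore needs two more strains, with and without the regulator, that retain the enzyme. The team should grow all four together unshaken, break up whole cultures, and use total protein in place of cloudiness throughout if clumps persist. Claims about normal biofilms should rest on the enzyme-intact pair.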